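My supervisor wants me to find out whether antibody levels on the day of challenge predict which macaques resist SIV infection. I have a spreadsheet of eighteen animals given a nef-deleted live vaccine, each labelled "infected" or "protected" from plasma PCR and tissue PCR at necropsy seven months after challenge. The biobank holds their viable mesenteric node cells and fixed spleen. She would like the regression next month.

The labels need checking before I fit anything. "Protected" may include animals that became infected and then controlled it, so my model could confuse containment with prevention. I will request node T cell assays with Nef peptides unique to the challenge virus, plus spleen staining for wild-type Nef. Then I will compare antibodies across three separate groups: overt infection, reproducible traces only, and no evidence of infection. These markers are poorly validated, so I need vaccine-only controls, and even the last group cannot be declared never infected.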